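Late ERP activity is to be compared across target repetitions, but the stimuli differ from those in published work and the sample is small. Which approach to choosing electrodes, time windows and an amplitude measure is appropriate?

Use signed mean amplitude over one electrode cluster and time window, chosen with a collapsed localiser, which accommodates new stimuli without selecting for the repetition effect.

- Preregister broad limits, such as frontal to parietal sites between 300 and 900 ms.
- Average across all participants and repetitions within each stimulus type, keeping trial counts similar to avoid bias.
- Check polarity and topography before naming the component. Object photographs used as search cues may evoke a frontocentral negativity, so rising voltage can mean a shrinking component.
- Select three to five neighbouring electrodes and a 200 to 300 ms window where it is largest, after any N400, then apply them to every repetition.

Mean amplitude is preferable to peak amplitude because noise inflates peaks. If independent pilot data exist, choose the window from those instead. If there is no clear component, use a cluster-based permutation test, accepting lower power and imprecise effect boundaries. With a small sample, one planned contrast, such as first versus later presentations, preserves power.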